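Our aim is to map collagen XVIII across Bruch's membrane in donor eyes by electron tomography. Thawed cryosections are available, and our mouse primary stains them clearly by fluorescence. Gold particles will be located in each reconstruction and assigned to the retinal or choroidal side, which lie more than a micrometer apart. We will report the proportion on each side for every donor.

Most people would first try gold anti-mouse, but dense matrix can label very sparsely that way despite good fluorescence, probably because gold enters poorly. We will therefore apply the primary, then unconjugated goat anti-mouse IgG, then gold anti-goat, washing between layers and blocking with IgG-free BSA. This bridge may reach buried primaries and supply more accessible sites, while adding only up to about 15 nm of offset. Because supporting evidence is limited, we will check counts against two-layer, no-primary and no-bridge sections before calculating proportions.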